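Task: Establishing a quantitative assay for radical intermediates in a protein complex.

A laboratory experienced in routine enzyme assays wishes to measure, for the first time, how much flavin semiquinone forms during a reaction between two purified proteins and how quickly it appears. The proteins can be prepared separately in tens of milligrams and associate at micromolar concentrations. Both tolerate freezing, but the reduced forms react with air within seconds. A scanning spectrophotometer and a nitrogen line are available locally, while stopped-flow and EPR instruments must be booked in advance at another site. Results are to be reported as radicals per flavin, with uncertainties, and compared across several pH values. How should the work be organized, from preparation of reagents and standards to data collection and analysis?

Measure the kinetics by stopped-flow absorbance and calibrate the amplitudes by EPR, after rehearsing everything locally.

First, determine flavin content by SDS release, using 11,300 M⁻¹ cm⁻¹ at 450 nm for FAD or 12,500 at 445 nm for FMN. Make samples anaerobic in sealed cuvettes by repeated vacuum and nitrogen cycles, adding glucose, glucose oxidase and catalase. Titrate with dithionite at each pH, holding ionic strength constant, to obtain reference spectra. Neutral semiquinone absorbs near 580 nm and anionic near 370 nm. Binding sometimes alters the radical's absorbance, biasing fitted yields, so mix preformed semiquinone with partner, without further reductant, and compare with the dilution-corrected sum of their separate spectra.

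Next, book two visits, the first as a pilot. Transport oxidized proteins frozen, reduce them on site and deoxygenate the stopped-flow overnight. Use 10 to 20 µM flavin after mixing, vary the partner up to saturation, and average five shots per condition, including controls without partner.

For EPR, freeze 250 µL samples of 50 to 100 µM flavin, with and without partner, in matched tubes after recording their optical spectra. Compare double integrals with a copper EDTA or TEMPOL standard at the same temperature and verified nonsaturating power. Radicals lasting less than several seconds require rapid freeze-quench.

Finally, derive the radical's extinction coefficient from the paired measurements, using separate free and bound values if absorbance per spin differs. Fit the traces globally and divide radical concentration by total flavin. Use three independent preparations, and report their scatter alongside the calibration uncertainty, typically 10 to 20%.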